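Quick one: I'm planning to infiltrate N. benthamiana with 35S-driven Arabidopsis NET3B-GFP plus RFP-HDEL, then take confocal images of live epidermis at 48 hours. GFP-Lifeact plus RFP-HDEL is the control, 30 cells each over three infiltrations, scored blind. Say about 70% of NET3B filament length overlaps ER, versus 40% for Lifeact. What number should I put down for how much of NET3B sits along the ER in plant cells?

Let's draw an actin filament with some ER beside it and ask how they came to be together. Cortical ER already moves along actin, and both are squeezed into a thin layer of cytoplasm, so we expect considerable overlap for any actin marker. Lifeact puts that background at 40%, and NET3B adds 30 percentage points.

Now we add a lot of NET3B. It is an actin-binding protein associated with the ER, and we're expressing it from 35S, with multiple transgene copies, in another species. Excess protein can coat filaments it wouldn't normally occupy, and if it links actin to membrane, it can pull the ER onto them. The protein would then be creating the overlap we measure. Lifeact can't control for that, because it has no comparable ER link, and blind scoring will faithfully record the rearrangement.

How big would this need to be? A shift of ten or twenty points would change our number materially. For an overexpressed linker that is quite plausible, and rearrangement could account for most of the excess over Lifeact. We'd look for ER drawn into actin-like strands, lost polygons, and overlap increasing with GFP brightness.

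We also have to watch the units. We measured filament length, which ignores brightness and any diffuse pool, so it isn't the fraction of NET3B protein. Confocal overlap only establishes proximity within a few hundred nanometres.

So we have no number yet for where NET3B normally sits. We can write, “About 70% of NET3B-GFP-labelled filament length overlapped ER after transient 35S overexpression in N. benthamiana at 48 hours, versus 40% for GFP-Lifeact.” That supports ER association or recruitment, and probably overstates native alignment. For the native figure, we need a functional native-promoter fusion at near-endogenous levels in an Arabidopsis net3b mutant, or validated immunolabelling, in tissues that normally express it and with ER shape confirmed as normal.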